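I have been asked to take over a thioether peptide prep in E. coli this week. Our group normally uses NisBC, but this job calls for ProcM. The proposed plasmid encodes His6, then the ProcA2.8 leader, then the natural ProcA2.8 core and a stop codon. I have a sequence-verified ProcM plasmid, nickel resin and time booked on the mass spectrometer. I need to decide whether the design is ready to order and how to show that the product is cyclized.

Does anything carry over from our NisBC work that ProcM might reject? That becomes a concern when a core bears tags, because they are part of the substrate. Acidic FLAG beside a ring can suit NisBC yet fail with ProcM, and HA can rescue it. Here the only tag sits ahead of the leader, and the core is ProcM's own, with nothing added. There is no tag to replace. I will order the design as drawn, coexpress and purify as usual, look for 18 Da lost per dehydration, and confirm the rings by fragmentation.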